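You might assume that a tiny capture particle coated with antibody must hold a cell that secreted it. But when cells are loaded into these particles in bulk, antibody drifts over from the neighbors, and silent cells look productive. A soluble blocker, added beforehand, intercepts the strays.

Likewise, you might call a mouse nerve terminal healthy because its internal filaments stain brightly. Hours after an immune attack, those filaments can be in pieces that still stain. In both cases, signal no longer guarantees an intact source at that spot.

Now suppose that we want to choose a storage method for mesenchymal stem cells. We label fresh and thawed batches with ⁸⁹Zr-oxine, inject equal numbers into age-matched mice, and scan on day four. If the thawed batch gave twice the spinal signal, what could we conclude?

We couldn't conclude that freezing improves homing. Zirconium outlasts a dead cell, as staining outlasts the filament. It then travels like the stray antibody and is captured by bone. The brighter batch might simply be dying faster.

Killed-cell controls would show you the problem and leave it in place. Instead, intercept the metal with deferoxamine, which sends most of it out of the body and apparently leaves live cells labeled. Inject both groups intramuscularly with 50 mg/kg, half an hour before the cells. The particle blocker gets washed out after loading, but our leakage never stops, so keep dosing three times daily until the final scan.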